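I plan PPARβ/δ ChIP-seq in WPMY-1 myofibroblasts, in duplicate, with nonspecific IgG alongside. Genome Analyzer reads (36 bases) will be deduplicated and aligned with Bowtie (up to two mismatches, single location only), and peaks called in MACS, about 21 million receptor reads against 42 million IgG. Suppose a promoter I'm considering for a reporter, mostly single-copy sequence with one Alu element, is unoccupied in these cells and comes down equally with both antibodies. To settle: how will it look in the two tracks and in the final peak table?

It helps to work out the background first. Spread over roughly 2.5 billion mappable bases, your reads give about 8 per kilobase for the receptor and 17 for IgG. A 300-base window therefore holds around 2 or 3 receptor reads and 5 IgG reads. MACS scales for that twofold difference in depth. Deduplication allows one read per position per strand, about 2,000 per kilobase, so neither track comes near that ceiling.

The Alu is the obvious candidate for a false peak, since it has about a million relatives. However, your single-location rule discards ambiguous reads, so they cannot pile up there. Some 36-base reads will survive where this copy has diverged or where they overlap its flanks. A young Alu will leave a gap of up to roughly 300 bases, while an old one may be largely covered. Occasional misassigned reads follow the same rules in both libraries and give the receptor no advantage.

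You might also wonder about open promoter chromatin, which shears readily and can be overrepresented. A threefold bias would give about 8 receptor reads per window, but also about 15 IgG reads, raising the local background that MACS tests against. At a typical threshold of P = 10^-5, you would need roughly 13 receptor reads over ordinary background, or about 23 over that raised background. Equal recovery with both antibodies makes either very unlikely at this particular promoter.

You should see sparse, scattered reads across the single-copy sequence in both tracks, perhaps with a shared gentle rise near the start site, and a shared dip or patchy gap wherever the Alu is unmappable. IgG will be about twice as high in raw counts, and the two will look alike after normalisation, apart from sampling noise. The promoter will be absent from the final peak table.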